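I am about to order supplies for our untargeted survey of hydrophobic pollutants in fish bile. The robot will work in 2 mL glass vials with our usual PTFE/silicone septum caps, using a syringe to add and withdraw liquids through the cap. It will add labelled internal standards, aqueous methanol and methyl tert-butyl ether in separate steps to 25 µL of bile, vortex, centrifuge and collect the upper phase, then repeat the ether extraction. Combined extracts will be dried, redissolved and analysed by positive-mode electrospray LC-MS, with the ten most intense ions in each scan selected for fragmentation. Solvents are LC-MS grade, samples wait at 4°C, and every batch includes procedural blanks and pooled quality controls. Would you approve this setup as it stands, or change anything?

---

The bile goes into clean glass, and at first the only part of the cap facing it is PTFE. Then the needle delivers the standards, the methanol and the ether, so that film has been pierced three times before mixing begins. Vortexing throws ether against the holes, where it can reach the silicone. I know that ethers swell silicone and extract its loose oligomers. The needle then passes through the swollen rubber, and the second extraction repeats the exposure.

Where would those siloxanes go? They favour the upper phase, the larger ones survive drying, and they end up concentrated beside my pollutants. They also ionise well in positive electrospray, giving ladders of peaks about 74 mass units apart. With only ten ions chosen per scan, they could take fragmentation slots from trace compounds and suppress their signals too.

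Would my controls rescue that? Blanks would let me flag the siloxanes, but subtraction cannot supply a spectrum that was never acquired. The pooled controls could look reassuringly consistent because they share the contamination, and labelled standards only report on compounds that behave like them. An exclusion list would free some slots while leaving the suppression. Solvent grade and cold storage do not address a source inside the cap.

I should consider the bile itself as well. Bile salts could crowd the spectra, but most should stay in the aqueous methanol. Conjugated metabolites will largely stay there too, which limits what the survey describes without defeating a search for hydrophobic compounds. Drying will lose volatile pollutants, but many of those respond poorly to electrospray anyway. None of this persuades me to alter the chemistry.

I am fairly confident the punctured caps would leach, though I cannot tell how badly. I will order silicone-free closures, such as PTFE-only septa, instead of our usual ones. Since these reseal poorly, I will first take a few blanks containing standards through the full robot sequence, checking background, evaporation and leakage, before buying in bulk or using any bile.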